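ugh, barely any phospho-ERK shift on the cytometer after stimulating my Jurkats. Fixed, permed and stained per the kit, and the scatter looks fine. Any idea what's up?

My first suspect is the stimulation, especially its timing. With anti-CD3, phospho-ERK peaks at about 2 to 5 minutes and can fade while you spin the cells down. Keep them at 37 °C and stop the reaction by adding formaldehyde directly to the tube, to 2% final for 10 minutes. Soluble anti-CD3 can also be weak, so try OKT3 at 1 to 5 µg/mL with a crosslinking secondary.

Next, check what the kit uses to permeabilize. Saponin buffers meant for cytokines often give poor phospho-ERK staining even when scatter looks fine. After fixing, add ice-cold methanol to 90% while vortexing, leave on ice for 30 minutes, and wash twice in PBS with 1% BSA. Keep PE and APC surface stains for afterward, since methanol destroys them, and check that those clones tolerate it.

Your baseline could also be high enough to hide the response. Use healthy cells grown below a million per mL, and rest them for 1 to 2 hours in warm, serum-free or low-serum medium with minimal handling.

To sort these out in one run, compare unstimulated cells, cells given 10 µM U0126 for 30 minutes, your stimulus at 2, 5 and 15 minutes, and PMA at 50 ng/mL for 10 minutes. Split each between the kit's perm and methanol. PMA should give an obvious shift, so if it works and your stimulus doesn't, look at the stimulus and check surface CD3, which Jurkats can lose in culture. If only methanol works, it was the perm. If U0126 pulls the signal well below unstimulated, your baseline is high.

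If even PMA with methanol is flat, blot a parallel sample using fresh PMA. A good band points to the flow antibody or detector settings, so titrate a fresh vial, ideally an Alexa Fluor 647 conjugate. No induction calls for a new thaw. Save spare PMA-treated cells in methanol at −20 °C, where they keep for weeks as a staining control.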